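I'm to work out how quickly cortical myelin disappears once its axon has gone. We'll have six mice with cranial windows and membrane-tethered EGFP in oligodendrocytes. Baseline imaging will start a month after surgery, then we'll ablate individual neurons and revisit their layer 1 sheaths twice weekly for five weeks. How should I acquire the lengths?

Surgical inflammation comes to mind first, but a month allows it to settle.

More troubling is that I'll know a deteriorating thing is present only while it shines. If deterioration weakens the signal, I'll write it off early. Fly researchers meet this when a stress reporter fades in cells far into death, probably because they are dying, so only survivors seem to respond.

My vulnerable signal is EGFP in thinning membrane. An axonless sheath can become bright pieces with faint links, and every link I miss will make removal look faster.

Those links show up with two-photon excitation, whereas confocal can show breaks, and subtracting these probably overstates loss. So I'll use two-photon at 920 nm from baseline onward, with 1.5 µm z-steps, setting power and threshold on pilot sheaths already without axons. I'll count the links, and deduct only shortened ends and signal-free gaps over about 1.5 µm.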